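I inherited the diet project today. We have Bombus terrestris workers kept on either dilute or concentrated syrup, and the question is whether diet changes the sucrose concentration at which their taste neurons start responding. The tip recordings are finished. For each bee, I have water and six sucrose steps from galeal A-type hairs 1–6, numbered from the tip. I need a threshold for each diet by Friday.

Most people would start by putting everything into one model with a term for hair position, and I am tempted too. But that gives each position a fixed offset. Hairs 4–6 fire extra spikes to water, and even sugars that do not stimulate silence this activity above about 10 mM. If sucrose behaves similarly, the offset shrinks just where I am looking for a rise. Subtracting blanks would conceal that rise too, and I cannot sort water spikes from the main sugar neuron's. If diet altered water firing, I could even mistake that for altered sugar sensitivity.

So I will use hairs 1–3 from all bees on both diets, although it costs half the traces. That choice rests on sparse evidence, so I will open only the water files first, check the ranking in both groups, and lock the selection.

Then I will fit each diet's counts with categorical concentration and random effects for bee and nested hair. I will report the first step significantly above water after correcting for multiple tests, alongside the preceding step.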